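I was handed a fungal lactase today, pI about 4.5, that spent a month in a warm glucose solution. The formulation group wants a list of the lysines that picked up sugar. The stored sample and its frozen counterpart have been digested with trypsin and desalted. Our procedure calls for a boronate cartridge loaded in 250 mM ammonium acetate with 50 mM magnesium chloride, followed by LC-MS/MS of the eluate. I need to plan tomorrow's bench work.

An acidic enzyme in that buffer makes me pause. When such a protein is loaded intact, high salt and magnesium can retain unglycated molecules, and a UV detector counts them as glycated. For that job, I would reduce the ammonium acetate toward 100 mM while watching an unstressed control.

These samples are digests, though. The pI of the whole lactase no longer describes what meets the cartridge, and I am not converting a bound area into a percentage. Each site will be assigned from a peptide's mass and fragments, so an unmodified peptide that sticks will still be identified as unmodified. I have no reason to redevelop the buffer.

I will follow the procedure as written. I will load both digests in the usual buffer, wash, elute with dilute acid, desalt, and run LC-MS/MS. I will search for an extra 162.05 Da on lysine and allow missed cleavages, because trypsin cuts poorly at glycated residues. After inspecting the supporting spectra, I will list the sites found in each sample.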